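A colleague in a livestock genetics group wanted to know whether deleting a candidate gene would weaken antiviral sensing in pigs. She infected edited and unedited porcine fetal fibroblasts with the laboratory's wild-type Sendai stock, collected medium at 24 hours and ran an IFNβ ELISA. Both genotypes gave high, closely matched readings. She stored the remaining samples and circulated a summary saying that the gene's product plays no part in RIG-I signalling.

The summary goes beyond the measurement. It should say that IFNβ secretion was unchanged with this virus and dose at 24 hours, leaving a role in the pathway open. Wild-type Sendai readily detects the loss of something as central as MAVS, but it can give high, equal readings when a partial contributor is missing.

The most valuable revision is a wider set of stimuli. She should test her stock alongside existing attenuated strains defective in the interferon antagonists C or V, using one dose and schedule. She should also include transfected in vitro-transcribed double-stranded RNA, which introduces no viral proteins, and another RIG-I stimulus, such as a vaccine strain of Newcastle disease virus. Transfected long poly I:C would show whether MDA5 responses are affected.

Next, she should assay IL-6 and IFNα as well as IFNβ, starting with her stored medium. NF-κB output can be impaired in the very samples where interferon is normal. IκBα transcripts or NF-κB DNA binding would confirm that defect.

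She should then examine both IRF3 dimerisation and IRF7, since the first can be normal when interferon is reduced. IFNα transcripts and protein need early sampling, as the transcript difference may have reversed by her usual harvest. The mouse practice of following subtypes other than α4 cannot be assumed to fit pigs, so she must establish which porcine subtypes depend on IRF7. For phosphorylation, she should express IRF7 equally in both genotypes and divide each phospho-IRF7 signal by total IRF7 before stimulation, because the protein is degraded afterwards.

Finally, any defect needs rescue by the restored gene under the revealing stimulus, together with a comparison of viral replication. Rescued defects across several stimuli would outweigh her original negative. Normal results throughout would support dispensability in these fibroblasts, subject to redundancy.

Evidence for this masking is thin and comes from mouse cells. The side-by-side test will show whether it matters in hers.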